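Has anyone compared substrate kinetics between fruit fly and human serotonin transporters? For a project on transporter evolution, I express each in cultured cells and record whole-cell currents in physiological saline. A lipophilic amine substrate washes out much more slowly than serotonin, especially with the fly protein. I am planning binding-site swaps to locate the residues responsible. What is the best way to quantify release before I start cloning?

Find out first whether the species difference survives when rebinding is prevented. Uncharged amine accumulates in cells and returns to the surface during washout. A transporter that responds to lower concentrations will then stay active longer, even with equally fast release.

Make pH 5.5 your standard external condition, with pH 7.2 inside, to limit that loading. Measure Km for each protein. Because some amine still enters, end each application, at five to ten times Km, by moving directly into saturating blocker at pH 5.5 within 100 ms. For the human protein, use 100 µM cocaine.

Compare single-exponential rates with each protein's own serotonin decay in blocker. The amine may become indistinguishable from serotonin, leaving no resolved release difference to map. Only a lag that persists supports slower release or a slower conformational step.

Reports from different groups are mixed, and the fly protein needs its own validation. Check that its serotonin response tolerates acid, and that raising the blocker concentration no longer speeds decay. Otherwise you could be measuring blocker onset.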